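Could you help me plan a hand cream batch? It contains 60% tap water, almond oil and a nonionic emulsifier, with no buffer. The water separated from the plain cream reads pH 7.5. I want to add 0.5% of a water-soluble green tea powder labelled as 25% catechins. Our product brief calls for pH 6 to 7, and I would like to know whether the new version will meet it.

A cream's pH reading arises from everything dissolved in its water. Catechins are very weak acids, with pKa values near 8, and alone would suggest that you will meet the brief. But three quarters of your powder is something else, possibly including acid added to stabilise them. That could exhaust the water's bicarbonate and leave you near pH 4 to 4.5. This estimate rests on one product in margarine, so check yours.

Ask the supplier about acidulants, carriers and solution pH. Most importantly, dissolve the actual powder in your tap water and measure it. The right concentration is 0.5% divided by 0.60, or about 8.3 g/L.

If your supply varies, prepare the same concentration in distilled water. If it starts below pH 4.5, titrate up to that value. A base demand above your water's alkalinity, both in milliequivalents per litre, predicts a pH below 4.5.

Finally, separate the finished cream's water and read it at room temperature beside that of the plain cream before deciding on any adjustment.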